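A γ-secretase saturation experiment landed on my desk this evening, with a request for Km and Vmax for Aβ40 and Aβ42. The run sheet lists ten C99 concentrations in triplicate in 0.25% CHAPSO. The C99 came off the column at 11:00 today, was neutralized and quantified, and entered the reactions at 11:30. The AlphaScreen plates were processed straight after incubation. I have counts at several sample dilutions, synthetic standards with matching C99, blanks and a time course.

Is there any reason to distrust an ordinary fit? These curves can mislead when the C99 has been frozen, especially for more than a week. The plateau survives, but the low points wander or form steps, probably because aggregated Aβ bridges the beads. Here the substrate went from column to reaction in half an hour. It was never stored, so that concern does not apply and I have no reason to request another purification. I will analyze the data as usual.

First, I will confirm from the time course that the incubation ended while both products were accumulating steadily, allowing for initial lags of around 10 minutes for Aβ40 and 30 for Aβ42.

Second, I will convert counts to concentrations using the blanks and the standards containing the same amount of C99, since substrate competes for the N-terminal antibody. I will use readings within the linear range, typically about 0.25–20 nM Aβ.

Third, I will multiply by the dilution factors, confirm that the dilutions agree within replicate error as I combine them, and convert product to rate over the period of steady accumulation.

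Fourth, I will fit v = Vmax[S]/(Km + [S]) by nonlinear regression, once for each product. I will inspect the residuals and make sure that the substrate concentrations extend well to either side of the fitted Km.

Finally, I will report Vmax and apparent Km with confidence intervals, noting that they describe a single run. Each product gets its own values because the share of cleavage yielding Aβ40 drops as substrate rises.

Even newly purified, active C99 associates with itself, so the prospect of some oligomers is no reason to hold up the analysis. I can do the fits tonight.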